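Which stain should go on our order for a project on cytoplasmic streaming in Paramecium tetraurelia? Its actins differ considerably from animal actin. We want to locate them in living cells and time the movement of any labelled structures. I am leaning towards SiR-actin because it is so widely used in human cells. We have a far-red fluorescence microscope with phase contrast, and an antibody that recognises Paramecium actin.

Compare probes before committing. In the living archaeon Ca. Lokiarchaeum ossiferum, original FastAct labels actin while SiR-actin and FastAct_X barely stain, and protrusions grow about half as fast in FastAct movies as unstained. Should Paramecium behave similarly, you could miss actin or underestimate movement.

Divide one culture among those three probes and solvent alone, incubating and imaging identically. Accept only labelling that matches your antibody pattern and is absent with solvent. If none qualifies, confirm actin by antibody, then vary dose and time. Otherwise, adopt the least disruptive qualifying probe, and time native streaming in unstained cells by phase contrast.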